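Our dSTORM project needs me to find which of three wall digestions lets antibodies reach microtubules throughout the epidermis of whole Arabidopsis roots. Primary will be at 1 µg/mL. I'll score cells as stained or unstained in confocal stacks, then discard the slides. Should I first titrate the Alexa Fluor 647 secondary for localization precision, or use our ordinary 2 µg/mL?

This is plenty of dye in thick tissue, a combination that hurts whenever emitters have to be located separately, because their signals overlap and unfocused light buries them. For whole-root dSTORM it can mean no reconstruction until the secondary drops to around 0.04-0.1 µg/mL. Results differ among labs, so whoever does that imaging should check by titration.

These slides might well blink hopelessly. But my answer comes from confocal stacks, where light from neighboring dyes simply adds up and the pinhole rejects most unfocused glow. No blink will be fitted, so poor localization can't change a cell's score.

I'll use 2 µg/mL for all three digestions, image them with identical settings, and choose the one that stains the epidermis most completely.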